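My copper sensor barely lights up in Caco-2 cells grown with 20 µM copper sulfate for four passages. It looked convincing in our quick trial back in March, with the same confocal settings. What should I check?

If March's trial was a short exposure, the likeliest explanation is that your cells have adapted. Most copper sensors report only labile copper, and over four passages Caco-2 cells can increase metallothionein and copper export, leaving little to detect even when total copper is high.

Image untreated cells, your long-term cells, and naive cells given the exact March treatment in one session. If only the freshly treated cells light up, the sensor works and adaptation is likely. Confirm with total copper by ICP-MS and MT2A expression by qPCR, which may be better readouts for chronic exposure anyway.

If the March treatment also fails, suspect the sensor stock, particularly after repeated thawing or light exposure. Try a fresh aliquot, or check expression if it is genetically encoded. A reference slide will show whether laser output has dropped despite identical settings.

Also match confluence and days since seeding, because mature Caco-2 monolayers can load dyes poorly and pump them out. Load in serum-free buffer, and check whether the March copper treatment used less serum, since albumin binds copper and reduces uptake.

For future runs, include a positive control, such as 100 µM copper for a few hours, and confirm that a cell-permeable copper chelator suppresses the signal.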